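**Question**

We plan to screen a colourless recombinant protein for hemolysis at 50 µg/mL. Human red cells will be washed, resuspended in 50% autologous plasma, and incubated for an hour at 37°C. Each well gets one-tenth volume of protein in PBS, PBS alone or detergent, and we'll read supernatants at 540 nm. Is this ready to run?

**Best answer**

Most people would worry about the sample absorbing at 540 nm, but yours is colourless.

The vehicle-only zero is more interesting, because a blank with its own activity can mask the treatment's. For example, virus-like particles lacking their target protein still cling to bacteria, probably through sugars, and subtracting them understates specific capture. In hemolysis assays, washed cells can lyse in bare buffer while a test protein protects them, making the zero too high.

That requires the control cells to be short of protein. Yours all sit in plasma, with many milligrams of albumin per millilitre, so another 50 µg/mL makes a negligible difference to that protection.

Go ahead as planned. Use the wells receiving PBS as zero, calculate 100 × (test − vehicle)/(detergent − vehicle), and report the result as hemolysis in the presence of plasma.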